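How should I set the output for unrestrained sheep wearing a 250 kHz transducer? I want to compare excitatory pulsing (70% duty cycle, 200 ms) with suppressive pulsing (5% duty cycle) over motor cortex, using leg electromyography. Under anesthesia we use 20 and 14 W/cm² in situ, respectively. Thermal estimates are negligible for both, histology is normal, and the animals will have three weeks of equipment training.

Best answer: People will warn you about heating at 70% duty cycle, but your thermal estimates already deal with that. Notice, though, that your checks concern injury, while your experiment also needs an awake subject to remain unbothered. The first doesn't guarantee the second, and work under anesthesia gives you no chance to see the gap.

Expect most of your sheep, trained or not, to shake their heads or jerk at those outputs. The explanation is unknown, and it needn't be pain. With excitatory pulsing you could easily score a jerk as an evoked motor response, whereas tolerated excitation isn't expected to move a limb visibly.

Find two settings for every animal before collecting data. Test excitation with five bursts and, separately, suppression with about ten seconds. Whenever the sheep reacts, reduce the intensity and try again until it ignores the test. Many will land at 25–40% of your anesthetized values, around 5 W/cm² in situ. Taking skull transmission as 0.26, that is about 19 W/cm² in free water. Carry each value into your off-target controls. Suppression should still appear as a small, reversible decrease in the opposite leg.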